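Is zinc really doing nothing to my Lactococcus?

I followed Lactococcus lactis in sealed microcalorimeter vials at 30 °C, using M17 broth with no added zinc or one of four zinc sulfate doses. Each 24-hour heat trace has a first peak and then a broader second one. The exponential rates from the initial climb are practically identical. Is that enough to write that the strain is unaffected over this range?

Not yet. Zinc could alter the second phase, or shift maximal rate and nutrient affinity so that they cancel initially.

Plot heat flow P against cumulative heat H. Keeping H cumulative, fit each phase separately to P = r0·H·(H0 − H)/(H0 − H + Hf), where r0 is maximal rate, H0 is heat at exhaustion, and Hf rises as apparent affinity falls.

For each phase, report x = Hf,control/(Hf,control + Hf,zinc) and y = x·r0,zinc/r0,control. Write "unaffected" only if both phases stay at (0.5, 0.5) within replicate scatter.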